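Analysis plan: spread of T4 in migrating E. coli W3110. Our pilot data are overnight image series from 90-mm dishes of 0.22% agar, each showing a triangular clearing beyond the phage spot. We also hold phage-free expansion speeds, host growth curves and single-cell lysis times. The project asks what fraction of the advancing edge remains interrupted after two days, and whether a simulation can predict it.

The primary outcome will be gap width at the front, followed for 48 hours on 24-cm plates. We will not extend the pilot triangles. Unused attractant in the clearing can draw its sides together beyond the reach of a small dish, reducing the infection to a narrow strip carried by the front.

**Preparation.** Hosts will be passaged from the leading edge to constant speed, so that faster mutants do not warp the outline. We will inoculate near a corner, deposit phage 2 cm ahead, and limit evaporation with mineral oil. Doses will span a few to 10,000 particles, since requirements differ among phages.

**Measurement.** Differences between consecutive frames will separate migration from delayed lysis. We will declare stable transport only if width plateaus and infection and front speeds agree. Dividing gap width by front length will give the interrupted fraction. Loss of the infection will be recorded separately.

**Model structure.** Our reaction-diffusion-advection equations will track nutrient R and attractant a independently, because combining them produces falsely straight borders. Infection will pass through L ≈ 1/CV² stages, using the coefficient of variation of our lysis times, because exponential latency produces false continued divergence.

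**Remaining terms.** With growth half-saturation constant K and f = R/(R+K), lysis rate will be ηf and burst size 1+βf, where η and β describe well-fed cells. This prevents overly rapid clearing behind the front. Infected cells will swim and consume but never divide. Drift will be χ∇ln[(1+a/a₋)/(1+a/a₊)], where χ is chemotactic responsiveness and a₋ and a₊ bound sensing. Phage reactions will taper off below one virion per grid cell.

**Validation.** We will fit χ and bacterial diffusion to expansion speed, compare successive outlines, and predict a two-spot layout with parameters frozen. Conclusions will apply to days on uniform agar, excluding resistance evolution.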